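In sliding assays and structural work with budding yeast INO80, the usual Xenopus histones make a slow substrate. On 601 DNA with an 80 bp flank, INO80 slides yeast nucleosomes (yeast H2A, H2B and H3 with Xenopus H4) roughly fiftyfold faster at 10°C, and they are also faster at 30°C. On these yeast nucleosomes, the ATP analog ADP/BeFx closes the ATPase lobes and leaves most particles without Arp8 module density, whereas the equivalent Xenopus structure looks unchanged. Defaulting to Xenopus histones therefore means underestimating the rate and missing this conformational change.

The speed comes from both H2A–H2B and H3. Either yeast version alone gives about sevenfold, and the effects multiply, so replace both. One possible explanation is that yeast histones favor an activated state of INO80 with a mobile Arp8 module. Alternatively, yeast nucleosomes may be easier for any remodeler to move. Either way, they are the natural substrate for the yeast enzyme.

Xenopus nucleosomes remain adequate for showing INO80's roughly hundredfold slowdown when the flank shrinks from 80 to 40 bp, and its inhibited conformation on the short flank. Both histone sources give these results, so normal flank dependence does not validate a substrate for other questions.

For other remodelers, including vertebrate INO80, a histone effect is not established. Before committing to a substrate, assemble small batches with Xenopus histones and your enzyme's own histones on identical DNA. Run gel sliding time courses side by side, with no-ATP controls. If rates agree within about twofold, keep Xenopus histones for kinetics. If they differ more in either direction, use the enzyme's own.

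One way to measure rates is under single-turnover conditions, with 40 nM enzyme and 10 nM nucleosomes. At 30°C, yeast INO80 nearly finishes sliding long-flank yeast nucleosomes within seconds, so slow the reaction enough to sample its rise, for example by working at 10°C or lowering ATP from 1 mM to 80 µM. Keep conditions identical across substrates. For structures, collect data with and without nucleotide, and count good particles that lack Arp8 density, since discarding them would hide part of the change.

When you study how fast yeast INO80 slides or how it responds to nucleotide, build your nucleosomes with yeast histones from the start. Use yeast H2A, H2B and H3, which even with Xenopus H4 bring sliding rates within twofold of fully yeast nucleosomes.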